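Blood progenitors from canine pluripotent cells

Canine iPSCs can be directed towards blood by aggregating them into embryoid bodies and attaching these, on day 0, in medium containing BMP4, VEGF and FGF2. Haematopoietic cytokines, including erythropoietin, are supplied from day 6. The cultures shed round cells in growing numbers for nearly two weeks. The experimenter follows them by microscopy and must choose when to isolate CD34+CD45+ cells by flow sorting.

A sort on day 12, as is customary for human cells, could wrongly suggest that the culture never made progenitors. Canine CD34+CD45+ cells are most evident on days 6–7, when round cells first detach, and can vanish by day 9. The plentiful floating cells that follow are increasingly erythroid. Harvest on day 7, without waiting for the new cytokines to act, and add wells if more cells are needed. This timing rests on one protocol and apparently one line, so confirm it by staining daily on days 5–9.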